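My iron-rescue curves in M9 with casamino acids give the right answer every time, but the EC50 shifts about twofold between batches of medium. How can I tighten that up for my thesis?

The likeliest cause is variable trace iron in the casamino acids, and the simplest fix is to make one batch of everything for all your thesis runs. A twofold shift is quite ordinary for this kind of assay, so your conclusions aren't in trouble.

Prepare a single 10% casamino acids stock, stir it with Chelex at 5 g per 100 mL for two hours, filter sterilise it and freeze aliquots in plastic. Set aside single batches of M9 salts and carbon source too, and add magnesium, calcium and iron-free trace metals after any Chelex step. Compare the no-iron wells in your old runs: if higher background growth goes with lower EC50, contaminating iron is the explanation.

If the background doesn't track the shift, look at the iron stock and inoculum. Keep FeCl3 in 0.1 M HCl and dilute it just before use, because it precipitates near neutral pH. Fix the preculture time, starting OD and reading time, and if you use a chelator, take it from one aliquoted stock.

For the thesis, fit each run separately and report the geometric mean EC50 with a 95% confidence interval from at least three independent experiments. Put a reference curve on every plate and express comparisons as ratios to it. That cancels much of the remaining variation, and lets you keep existing data wherever the conditions were run side by side.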